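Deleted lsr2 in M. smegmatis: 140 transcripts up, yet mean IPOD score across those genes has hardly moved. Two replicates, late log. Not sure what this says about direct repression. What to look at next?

A flat mean doesn't rule out direct repression. Most likely the 140 mix a few direct targets with many indirect ones, and averaging over whole genes dilutes any loss at promoters.

Split them by wild-type occupancy, AT content and overlap with published Lsr2 ChIP data. Group them into operons, then plot mutant minus wild-type signal from about 500 bp upstream into the first gene, keeping replicates separate. Direct targets should start out occupied and move toward background in both, compared with unchanged genes of similar GC content.

If bound regions still look flat, check whether the score is polymerase-subtracted. IPOD isn't protein-specific, so incoming RNA polymerase can mask departing Lsr2. Look at the IPOD and polymerase ChIP tracks separately if you have both. Also check the strongest known Lsr2 sites: flat wild-type signal there suggests an assay problem, while signal persisting in the mutant after subtraction suggests another protein occupies them. If they are troughs in wild type before subtraction, look for a rise on deletion, since some silencers deplete their DNA from the interphase (I don't know whether Lsr2 does). Scaling each sample separately can shrink a broad loss, so compare against unbound regions too.

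At the bench, I'd do Lsr2 ChIP-qPCR on five or so candidates and two negative regions. If that leaves doubt, induce Lsr2 in the mutant and see which transcripts fall first. Use mid log, since small growth differences in late log can produce many indirect changes.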